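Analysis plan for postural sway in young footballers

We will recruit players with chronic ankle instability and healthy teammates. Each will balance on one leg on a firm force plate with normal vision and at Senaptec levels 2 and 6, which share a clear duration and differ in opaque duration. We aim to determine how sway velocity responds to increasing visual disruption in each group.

Level 6 can fail to increase sway beyond level 2, and thin evidence suggests it can produce slower sway in ankle instability. We will therefore model level 2 (50% occlusion, 5 Hz) and level 6 (82.5%, 1.75 Hz) as categories, attributing no difference to occlusion alone. Order will be counterbalanced where safe. The outcome will be percent change from normal vision, with failures reported and the group-by-setting interaction tested before pooling. We will describe difficulty as graded only if a pilot in these groups shows level 6 to be reliably harder in both orders.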